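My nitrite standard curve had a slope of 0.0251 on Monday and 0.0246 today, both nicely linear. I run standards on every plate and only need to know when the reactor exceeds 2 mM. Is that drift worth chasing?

No, that is a 2% difference, which is ordinary day-to-day variation from pipetting, temperature and colour development time. Running standards on every plate already corrects for it. Even if you used Monday's slope today, a true 2.00 mM sample would read about 1.96 mM, which matters only if you are sitting right on the limit.

Carry on as you are, with a few habits that help the threshold decision:

- Choose a dilution that puts 2 mM near the middle of your curve, since an over-range sample can read falsely low.
- Repeat readings between about 1.8 and 2.2 mM from a fresh dilution if the result would change what you do to the reactor.
- Filter or spin samples promptly, because biomass can keep producing or consuming nitrite in the tube.

I'd only investigate if the slope shifted by more than about 10%, kept moving in one direction over several runs, or came with a rising blank. In that case, make fresh standards first and then replace the colour reagent. Jotting down the slope and blank for each plate will make any such trend easy to spot.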